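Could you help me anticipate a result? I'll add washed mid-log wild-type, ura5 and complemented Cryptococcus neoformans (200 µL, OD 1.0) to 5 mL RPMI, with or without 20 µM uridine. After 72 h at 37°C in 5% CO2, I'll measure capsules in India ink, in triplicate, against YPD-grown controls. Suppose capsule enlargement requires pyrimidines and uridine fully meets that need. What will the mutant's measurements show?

Without uridine, the ura5 mutant should have thin capsules, close to those of its YPD-grown control and much smaller than those of the wild type in RPMI. With 20 µM uridine, it should form enlarged capsules comparable to the wild type's. The wild-type and complemented strains should enlarge their capsules with or without the supplement.

RPMI at 37°C in 5% CO2 provides the induction signal but contains no pyrimidines. The mutant lacks orotate phosphoribosyltransferase, so it cannot make UMP de novo, and washing removes nearly all the supply carried over from YPD. Its internal reserves might allow a little initial growth or capsule, but not sustained enlargement, which draws on UDP-sugars such as UDP-glucuronic acid and UDP-xylose. Uridine enters through salvage and bypasses the block.

Three days of pyrimidine starvation could kill some of the unsupplemented mutant cells, but that would not change the expected measurements. Enlargement normally gets under way within hours and is evident by about a day, and a cell that has built a capsule generally keeps its India ink halo after dying. Death would have to be very rapid to hide an otherwise normal response, whereas starved auxotrophs typically arrest first and lose viability gradually. Under your assumption, arrested and dead cells will both have thin capsules, and the supplemented cells do not face that starvation.

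Expect the unsupplemented mutant culture to stay near its starting density, roughly OD 0.04, so pellet it before mounting. Measure capsule thickness as half the difference between total diameter and cell body diameter. As a rough guide, you should see a rim of about 1 µm or less without uridine and a halo of a few micrometres with it, depending on the strain background.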